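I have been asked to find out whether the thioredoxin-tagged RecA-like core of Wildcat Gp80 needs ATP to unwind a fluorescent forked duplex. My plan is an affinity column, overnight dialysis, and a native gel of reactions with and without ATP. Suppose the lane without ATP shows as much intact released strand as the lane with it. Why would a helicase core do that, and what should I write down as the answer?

This core does unwind without added ATP after overnight dialysis, and it requires ATP once dialyzed further. The probable reason, still unproven, is nucleotide that stays with it through purification. My first gel therefore cannot justify claiming ATP independence or blaming a contaminant. I will dialyze again in fresh buffer, using a fall in A260/A280 from about 1 to about 0.6 as a rough guide. After confirming the protein on 12% SDS-PAGE, I will retest with and without 4 mM ATP. If dependence appears, I will report that unwinding required ATP after extended dialysis.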